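Anyone sequencing a bird virus might expect the laboratory's control strain to predict the yield from other samples. Yet culture-adapted avian reovirus gives a far larger share of viral reads than field isolates after the same basic cleanup, possibly through higher titer. A benchmark reflects the specimen as well as the procedure.

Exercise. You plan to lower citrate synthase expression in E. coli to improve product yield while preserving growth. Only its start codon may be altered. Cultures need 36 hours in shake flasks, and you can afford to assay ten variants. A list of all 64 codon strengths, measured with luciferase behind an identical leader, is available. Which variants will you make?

Solution. The list comes from one test object, and the decision concerns another. Matching the procedure doesn't stop a forecast from inheriting the first object's properties. Luciferase stands for the control virus, the shared leader for the shared cleanup, and citrate synthase for the field isolate. The viral control overpromises, whereas codon values err either way, so an apparently gentle reduction could prove severe or negligible.

Codon strengths can alter severalfold and change order on a new gene, so measure them on citrate synthase itself. Ideally, randomize all three bases and screen about 100 colonies. With only ten variants, a reasonable fallback is ATG and its nine single-base neighbours. Rank them by yield and biomass against the parent, disregarding their listed order, then rebuild and retest the best.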